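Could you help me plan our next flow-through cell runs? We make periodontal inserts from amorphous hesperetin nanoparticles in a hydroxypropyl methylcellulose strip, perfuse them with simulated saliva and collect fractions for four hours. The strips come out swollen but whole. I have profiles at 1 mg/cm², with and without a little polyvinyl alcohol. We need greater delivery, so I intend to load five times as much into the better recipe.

Run both loadings in parallel before committing, because the heavier insert could deliver fewer micrograms. Fresh perfusate keeps the outside dilute, but drug may still precipitate within the intact gel. For each insert, sum concentration × volume across fractions and divide by area.

If that total drops at high loading, move to a quicker-disintegrating base such as hydroxypropyl starch. Do not rely on another plasticizer or on polyvinyl alcohol, even if it helps your current strips. The mechanism remains unconfirmed, so assay the recovered inserts and check them by X-ray diffraction.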